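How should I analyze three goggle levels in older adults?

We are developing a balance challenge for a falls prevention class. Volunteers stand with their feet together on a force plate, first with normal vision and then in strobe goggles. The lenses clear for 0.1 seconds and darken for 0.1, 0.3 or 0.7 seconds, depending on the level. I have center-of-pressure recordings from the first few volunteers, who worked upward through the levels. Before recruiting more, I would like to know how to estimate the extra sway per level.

Your clear interval stays at 0.1 seconds while the dark interval grows, so each step hides more of the scene but also slows the flicker. Those changes need not push sway in the same direction. Fast flicker might be unsettling in itself, or people might stop relying on vision once it becomes obviously poor. Neither explanation is established, but you cannot assume that a slope per level means anything.

Here is how I would proceed.

1. Describe each level twice. The occluded fraction is dark / (clear + dark), and the frequency is 1 / (clear + dark), with times in seconds. Yours are 50% at 5 Hz, 75% at 2.5 Hz and 87.5% at 1.25 Hz.

2. Enter level as an unordered category. This matters most, because a straight line would conceal a plateau or reversal.

3. Pilot all three alongside eyes-open and eyes-closed standing, with a spotter. In healthy young adults on one leg on firm ground, expect sway to level off by about half occlusion. That may not carry over to older people on two feet.

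4. Counterbalance the order from now on. Your existing recordings mix level with practice and fatigue.

5. Choose total or mediolateral sway velocity in advance, and calculate 100 × (condition − baseline) / baseline for each person. If you compare groups, such as fallers and non-fallers, test the group-by-setting interaction two-sided before pooling levels.

6. Inspect raw velocities, order effects and failed attempts, since retries add practice and fatigue. Call a level harder only if sway actually rises within the group concerned.

If the levels do not separate, try flicker-free dimming or progressively softer foam. Should you combine foam with goggles, test every setting on every surface so that you can tell which caused the change. To learn whether flicker itself matters, vary frequency and occlusion independently.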